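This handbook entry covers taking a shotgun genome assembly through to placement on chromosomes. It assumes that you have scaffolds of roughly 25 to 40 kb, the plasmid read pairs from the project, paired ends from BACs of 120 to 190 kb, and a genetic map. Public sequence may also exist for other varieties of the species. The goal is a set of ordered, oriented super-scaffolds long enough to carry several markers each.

1. Exhaust the plasmid links, shortest inserts first. Demand two supporting observations for every join throughout, since single links can be spurious.
2. Hold back the BACs. Inserts four to six scaffolds long leapfrog neighbors, creating interwoven chains and excess length even at high coverage.
3. Find an independent assembly of a close relative, and verify collinearity with genetic maps, since rearrangements would be inherited unnoticed. Fragmented drafts work because assemblies mostly break in different places. Without one, substitute 40 kb fosmid ends for steps 4 and 5.
4. Align the two, setting the identity threshold from single-copy divergence, and chain hits into unique anchors so that repeats cannot mislead you.
5. Connect scaffolds anchored consecutively on one of the relative's scaffolds. This is the essential step, because it supplies the missing local order. Transfer order, orientation and rough gaps only, as imported bases would corrupt polymorphisms.
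6. Apply BAC pairs, smaller library first, then the map. The enlarged pieces are harder to skip.
7. Compare total span with expected genome size, because a large surplus signals interweaving.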